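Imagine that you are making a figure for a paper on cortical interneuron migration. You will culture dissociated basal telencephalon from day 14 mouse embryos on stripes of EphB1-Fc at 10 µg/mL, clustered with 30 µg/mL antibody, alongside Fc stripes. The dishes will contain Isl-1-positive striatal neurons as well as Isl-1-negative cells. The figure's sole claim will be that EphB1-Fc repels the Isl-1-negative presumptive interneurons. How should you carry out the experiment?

Some of you will want to add a heavier coating, so let us recall when that is needed. On these stripes, striatal neurons spread evenly even though they detect the protein. Raise the mix to 50 µg/mL EphB1-Fc and 80 µg/mL antibody, and most of them lie on the stripes. Anyone who used the standard coating to declare striatal neurons unresponsive would therefore be wrong.

Now look at what our figure claims. It concerns only the interneurons, and they avoid the stripes at both doses. Whatever makes their striatal neighbours need more, it has no bearing on that claim. A second coating would consume protein and cells and lead to the same conclusion.

So we do the ordinary experiment. Precluster your 10 µg/mL EphB1-Fc with 30 µg/mL fluorescent anti-human IgG. Make the Fc-only control at the same molarity and with the same antibody concentration, since you must show that avoidance depends on the EphB1 part of the protein. Coat for 30 minutes at 37°C, and lay laminin and poly-L-lysine over the top. Plate 750 cells per square millimetre, wait two days, and fix.

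You still need the Isl-1 stain. Evenly scattered striatal cells would dilute the repulsion if you included them, so count the negative cells by themselves. Divide the number on the stripes by the stripe area, and the number between the stripes by the remaining area. Then do the same for the control. You expect a lower density on EphB1-Fc and equal densities on the control pattern. If cells avoid the Fc stripes too, suspect the coating before you claim anything.

In the legend, give the dose and name the population you scored, and draw no conclusion about striatal responsiveness. For this figure, go ahead with the standard coating and its one matched control.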